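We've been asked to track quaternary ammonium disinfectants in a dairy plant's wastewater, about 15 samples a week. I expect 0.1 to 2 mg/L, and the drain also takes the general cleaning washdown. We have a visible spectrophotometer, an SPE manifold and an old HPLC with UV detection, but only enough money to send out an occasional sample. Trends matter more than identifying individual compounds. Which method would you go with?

I'd use the disulfine blue assay with an anion-exchange cleanup. It's cheap, covers your range and gives one total for trending. The cleanup matters because anionic detergents in the washdown bind quats and hide them from the dye, so a change in cleaning could look like a fall in disinfectant.

Collect daily composites if possible, since discharges come in pulses. Mix 25 mL of unfiltered sample with an equal volume of methanol, centrifuge, and pass it through a strong anion-exchange cartridge, collecting the flow-through and a methanol rinse. Evaporate the methanol, add dye and pH 5 acetate buffer, extract into chloroform in a fume hood, and read at 628 nm.

Take standards of the plant's own quat through the whole procedure and report in those equivalents. Include a blank, a duplicate and a spiked sample each week, aiming for roughly 80 to 120% recovery. If milk fat and protein keep recovery low, dilute or use standard additions.

Check the disinfectant's safety data sheet first. If it contains only benzalkonium, weak cation-exchange SPE followed by HPLC at about 210 nm is a good alternative that avoids chloroform. However, UV detection misses didecyldimethylammonium, another common quat.

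Spend the outside budget on LC-MS/MS of a few split samples, including one from peak washdown, to confirm that your numbers follow the real concentrations.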